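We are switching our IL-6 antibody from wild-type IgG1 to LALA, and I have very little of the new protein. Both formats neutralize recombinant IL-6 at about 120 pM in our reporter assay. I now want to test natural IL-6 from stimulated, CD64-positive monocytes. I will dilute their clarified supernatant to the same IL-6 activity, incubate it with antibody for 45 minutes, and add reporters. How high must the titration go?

A top concentration of 12 nM should be enough for either format. Silenced antibodies can lose roughly tenfold in potency when cells secrete cytokine continuously beside the reporters, a penalty that CD64 anchoring seems to offset for wild-type IgG1. Your monocytes are gone before antibody is added, and binding gets a head start, so neither effect applies. Expect both IC50s near 120 pM. Run ten threefold dilutions from 12 nM, fit four-parameter curves, and confirm both plateaus as usual.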